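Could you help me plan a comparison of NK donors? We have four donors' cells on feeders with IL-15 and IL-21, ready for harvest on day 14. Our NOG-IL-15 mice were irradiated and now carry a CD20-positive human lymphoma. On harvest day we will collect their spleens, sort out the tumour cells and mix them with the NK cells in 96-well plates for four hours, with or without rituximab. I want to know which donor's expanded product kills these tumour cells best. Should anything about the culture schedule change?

Keep your schedule and harvest directly from the cytokine-containing medium. A final 2–4 days without cytokines is worth considering when expanded NK cells will be injected into irradiated IL-15 transgenic mice, where activated cells can cause acute weight loss. Your mice only supply the targets. The NK cells stay in plates, so no animal can have that reaction, and the freshly harvested product is what you want to measure.

1. Give all four cultures their last feed at the same time, so that feeding differences do not masquerade as donor differences.
2. On day 14, wash the cells into assay medium, count the live ones and check CD56, CD3 and CD16. This lets you plate equal NK numbers and interpret the antibody response.
3. Sort the lymphoma cells, confirm viability and CD20 expression, and label them with a tracking dye. Use one target pool for every donor.
4. Plate 10,000 targets per well with NK cells at ratios of 10:1, 3:1 and 1:1. Run triplicates with rituximab and with a matched isotype control.
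5. Include targets alone and targets with antibody alone, since cells recovered from tissue may die spontaneously.
6. Incubate for four hours at 37 °C, add a viability dye and measure the percentage of labelled targets that are dead.
7. Calculate specific killing as 100 × (test death − background death) / (100 − background death), using the matching wells without NK cells as background.
8. Compare donors across the whole ratio curve, and report killing with and without rituximab separately. Repeat with independent expansions before choosing a winner.

If you later move to infusions, revisit the cytokine-free rest. Its benefit has been inconsistent across laboratories, so test it then in a small pilot with daily weights and irradiation-only controls. This plate assay needs no such change.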